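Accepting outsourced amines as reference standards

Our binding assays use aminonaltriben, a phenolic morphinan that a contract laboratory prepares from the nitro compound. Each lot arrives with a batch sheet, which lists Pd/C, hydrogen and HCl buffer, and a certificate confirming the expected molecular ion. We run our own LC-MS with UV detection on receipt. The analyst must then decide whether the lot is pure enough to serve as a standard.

Screen every lot reduced in HCl for a monochlorinated amine 34 Da above the product. The acid can supply chlorine despite the reducing conditions, and confirming the expected ion does not exclude it. The evidence is qualitative and comes from one related compound, so judge each lot on its own data.

1. Acquire in positive mode. In negative mode, a chloride adduct of good material can imitate the impurity.
2. Add 33.96 to the product's [M+H]⁺, since chlorine replaces hydrogen. For aminonaltriben, 431.20 becomes 465.16.
3. Look for a coeluting ion two units higher at about one-third the intensity, which indicates one chlorine. The pair should normally elute apart from the product. Estimate its level by UV, because no typical level is established.
4. Check for precursor (461.17), hydroxylamine (+16) and over-reduction (+2), because these need different remedies.
5. If the site matters, isolate the impurity for proton NMR. Chlorine at C-1 or C-2, the probable positions, should leave one phenol-ring proton where there were two near 6.6–6.7 ppm. Rely on the integral, because both compounds may show a singlet.
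6. Repurify or return affected lots. The impurity may bind differently, and its amine can react in any later coupling.
7. Ask the supplier to replace HCl with acetic acid and start from the free base. This matters most for future lots, because it removes the chlorine source.
8. Offer Raney nickel as a faster, cheaper option. The substrate is dissolved in ethanol (about 20 mL per mmol), treated with wet catalyst in portions and about eight equivalents of hydrazine dropwise, and stirred vigorously under vented nitrogen at room temperature for about an hour. The mixture is filtered through Celite and washed with ethanol, methanol and hot methanol. The cake must stay wet because it is pyrophoric.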